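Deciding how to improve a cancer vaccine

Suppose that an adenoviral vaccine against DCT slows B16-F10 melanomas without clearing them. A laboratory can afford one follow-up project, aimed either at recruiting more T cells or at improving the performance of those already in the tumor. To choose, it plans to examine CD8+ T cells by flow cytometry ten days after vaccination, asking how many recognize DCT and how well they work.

Count the cells by both tetramer and intracellular IFN-γ staining, and assess their quality from the responders themselves. In these tumors, tetramer finds fewer DCT-specific cells than IFN-γ staining does. Taking it as the total makes the response look smaller than it is, and using it as a denominator makes the cells look healthier than they are. Both errors push the laboratory toward recruitment. Yet the tumor responders are impaired: compared with those in blood or spleen, they need more peptide, make less IFN-γ each, and less often produce TNF-α or degranulate.

The measurement proceeds as follows.

1. Prepare suspensions of perfused tumor, blood and spleen. Spleen is a valuable reference because even blood responders make less cytokine than splenic ones.
2. Reserve one aliquot of each for tetramer, one for peptide stimulation and one for incubation without peptide.
3. Stimulate for five hours with DCT peptide at 1 µg/mL, adding brefeldin A after the first hour. Include CD107a antibody during the incubation, then stain for IFN-γ and TNF-α.
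4. Extend the gates to CD3-low and CD8-low cells, since nearly all stimulated blood responders are dim for both markers.
5. Subtract the no-peptide background and present the IFN-γ count beside the tetramer count. The second assay reduces the undercount, although it does not establish the total.
6. Within the IFN-γ-positive population, compare IFN-γ intensity and the proportions positive for TNF-α and CD107a across the three tissues.
7. Stimulate further aliquots with tenfold peptide dilutions. Divide each response by that sample's response at 1 µg/mL, and confirm that the curve reaches a plateau. A curve shifted toward higher concentrations indicates lower sensitivity.

Base the choice of project on the two counts and the size of these functional deficits. Where responders are plentiful but fall well short of their splenic counterparts, fund the work on performance.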